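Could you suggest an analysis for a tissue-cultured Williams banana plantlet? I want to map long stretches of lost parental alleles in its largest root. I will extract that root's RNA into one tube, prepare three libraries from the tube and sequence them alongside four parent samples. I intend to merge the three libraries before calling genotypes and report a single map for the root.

Merge them as planned. Demanding a consensus hides real losses when the replicates are different plantlets or organs, because those can differ genetically within a cultured line. Your libraries all come from one tube of RNA. Their differences are technical, and pooling gives you better depth on the same material.

First check the labels and quality of each library. Align the reads, keep the library identifiers and combine them under one sample name. Leave the four parent samples separate so that you can select sites heterozygous in every one. Require depth above 10 and more than five reads for each allele called.

Next, plot the sites that are homozygous in the pooled root sample along each chromosome. Keep clusters that extend through neighboring genes, and drop solitary, thinly covered calls whose neighbors have parental ratios. Save a piece of the root so that you can confirm candidate regions in DNA, as a silenced allele also looks absent in RNA.

Then report the one pooled map as the result for that root.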